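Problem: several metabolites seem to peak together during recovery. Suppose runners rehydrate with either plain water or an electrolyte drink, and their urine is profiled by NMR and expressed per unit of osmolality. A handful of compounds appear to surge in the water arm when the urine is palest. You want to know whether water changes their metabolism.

Look at the undivided numbers. A steady reading over a falling osmolality produces a surge by arithmetic alone. Check the faintest peaks, plot log concentration against log osmolality, and run water blanks and stepwise dilutions of pooled urine. If readings won't dilute, you might suspect volatility during preparation, though background or contamination would fit too. My first try would be to drop anything mostly unquantifiable, or barely varying and indifferent to osmolality. If a compound dilutes normally on the bench, its flatness may hide a real rise, so examine raw levels and timed excretion. Report only surges that survive these checks.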